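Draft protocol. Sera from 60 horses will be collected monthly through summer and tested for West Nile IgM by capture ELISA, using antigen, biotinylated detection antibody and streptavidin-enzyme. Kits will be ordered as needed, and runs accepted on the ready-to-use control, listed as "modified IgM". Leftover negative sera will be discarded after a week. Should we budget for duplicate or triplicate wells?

Comments. Replication matters less than whether the control undergoes everything a sample does. One that sidesteps a reaction stays normal when that reaction fails, and extra wells merely repeat the same wrong answer.

"Modified" might mean biotinylated. Such IgM binds streptavidin directly and passes despite failed antigen or detection antibody. This is known from a chikungunya kit and is only a suspicion here. If it applies, a poor midsummer lot could hide new infections, and the sera needed to find them would be thrown away. Duplicates should do, with the spare wells used as follows.

1. Ask what the control contains, or run it with and without antigen and detection antibody. Signal that survives their omission shows a bypass.
2. Try every incoming lot on 8 to 10 known horse sera, from negative through weak to strong.
3. Put an independently confirmed, weak West Nile IgM horse serum and a negative serum in each run.
4. Accept negatives, and discard their leftovers, only when that weak serum reads positive in the same run.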